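"The mutant grows, so the receptor doesn't matter" is a tempting reading of a bacterial iron-feeding plate. Yet with just enough chelator to clear the background, cells lacking their transferrin receptor can thrive on transferrin, probably because another transporter takes up iron that leaks from it. More chelator exposes their dependence.

The general difficulty is that a component can be doing a job even though the job still gets done without it.

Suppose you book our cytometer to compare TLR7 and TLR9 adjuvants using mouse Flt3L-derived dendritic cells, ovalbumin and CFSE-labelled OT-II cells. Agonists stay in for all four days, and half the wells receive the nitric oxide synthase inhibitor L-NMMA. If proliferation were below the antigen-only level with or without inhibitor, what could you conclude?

This design also closes one path and measures an outcome that may have two. Nitric oxide synthase stands where the receptor did, and continued suppression matches continued growth. In GM-CSF cultures, the other path is prostaglandin E2. Whether Flt3L cells share it needs testing, but excluding nitric oxide would be premature. You could say only that L-NMMA alone was insufficient.

There is no chelator to adjust here, so we recommend closing the suspected alternative directly. Prepare solvent, 40 μM L-NMMA, 10 μM indomethacin to inhibit cyclooxygenase, and combined arms at plating, each with antigen-only controls. If nitric oxide's effect was masked, the combination should clearly outperform indomethacin.

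Please also assay nitrite and prostaglandin E2 on days three to four. The best rescued response need not identify the best adjuvant, and limited GM-CSF evidence points to the one with lower mediators and less uninhibited suppression. Verify your choice in mice near day eleven.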